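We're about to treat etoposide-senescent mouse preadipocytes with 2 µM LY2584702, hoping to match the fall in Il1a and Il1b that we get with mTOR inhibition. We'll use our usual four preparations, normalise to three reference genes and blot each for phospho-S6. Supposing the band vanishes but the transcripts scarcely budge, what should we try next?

Many would suspect a bad batch of drug, but the vanished band would show that yours is active.

Look instead at where your expectation comes from, which is a different intervention in the same pathway. Sharing a downstream marker doesn't oblige two treatments to share their other effects. With mTOR inhibition as your yardstick, a small true response would look like a failed experiment, and you could waste months raising doses or dismiss S6K altogether.

Human fibroblasts in RAS-induced senescence offer an unexplained precedent. There, LY2584702 blocks S6 phosphorylation but lowers IL1A and IL1B only slightly, and depleting either kinase lowers cytokines with hardly any loss of phospho-S6. Whether your cells do likewise needs testing.

Next, run the drug beside combined S6K1/2 knockdown and 25 nM Torin1, splitting each preparation across the arms and their controls. Confirm that the drug spares phospho-4EBP1 and preserves arrest. If both positive controls lower the transcripts, believe the weak response. To measure it, assume something like 20% and use about 9.5(s/0.32)² + 3 pairs, where s is the standard deviation of the drug-minus-vehicle ΔCt differences.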